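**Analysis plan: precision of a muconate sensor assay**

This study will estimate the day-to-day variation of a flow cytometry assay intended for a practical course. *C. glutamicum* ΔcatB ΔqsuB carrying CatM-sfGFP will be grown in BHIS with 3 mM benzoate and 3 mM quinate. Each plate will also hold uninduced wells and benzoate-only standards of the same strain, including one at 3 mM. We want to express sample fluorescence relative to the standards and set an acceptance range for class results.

**Basis for calibration.** Benzoate-only standards underpredict the signal when ΔcatB cells with an intact qsuB receive quinate alongside benzoate in BHIS. The course strain lacks qsuB, and at 3 mM of each compound that deletion abolishes the enhancement. The ordinary standards will therefore be used as they are.

**Cultures.** On each assay day, independent overnight cultures will be diluted 100-fold into BHIS and grown at 30°C until the OD600 is approximately 0.6. Each deep well will receive 20 μL of inducer and 180 μL of culture. Plates will be incubated for approximately 16 hours at 30°C and 1000 rpm.

**Acquisition.** Cells will be diluted approximately 30-fold in PBS and measured at 488/530 nm. Detector settings and the scatter gate will be held constant throughout.

**Calculations.**

1. Each well will be summarized by its median per-cell fluorescence, F. Wells from the same overnight culture and condition will be averaged, so that the culture is the unit of replication.
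2. The uninduced value from the same plate will be subtracted from all samples and standards.
3. Relative response will be calculated as R = (F_sample − F_uninduced)/(F_standard − F_uninduced), using the 3 mM benzoate standard. Sample and reference thus share the same benzoate dose.
4. A one-way random-effects analysis, with day as the grouping factor, will divide the variance of R into within-day and between-day components.
5. The total standard deviation will be taken as the square root of the sum of those components, and will also be expressed as a percentage of the mean.

**Exclusions.** Wells will be omitted only for recorded handling or instrument faults, such as a missed addition or a blocked sample line.

**Reporting.** Every value of R will be plotted by day. The acceptance range for the class will be the overall mean plus or minus two total standard deviations.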